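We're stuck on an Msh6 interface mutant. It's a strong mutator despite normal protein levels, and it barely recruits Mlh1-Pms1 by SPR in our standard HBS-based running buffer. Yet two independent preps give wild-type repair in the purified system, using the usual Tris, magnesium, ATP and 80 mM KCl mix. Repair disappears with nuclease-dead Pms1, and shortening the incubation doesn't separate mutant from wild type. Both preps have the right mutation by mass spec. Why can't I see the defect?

My best bet is that your repair conditions are too forgiving, starting with the salt. Standard HBS contains 150 mM NaCl, whereas your repair mix has 80 mM KCl. Even 100 mM can completely hide a recruitment defect that shows at 140 mM, possibly because low salt stabilizes the weakened interface. That would fit both the SPR and the mutator phenotype. The nuclease-dead control shows that Pms1 is being used, but the mutant may recruit enough of it only at low salt.

I would test these in order:

- Run mutant and wild type at 80, 100, 140, 150 and 180 mM total KCl. Count the protein storage buffers, which can add tens of millimolar, and equalize the total between mutant and wild type. Look for a window where wild type still works and the mutant drops out. This varies, so if wild type weakens at 140 mM, try 110 to 130 mM. Use a time point before the plateau, and compare background-subtracted mutant to wild-type ratios from three experiments.
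- Titrate Mlh1-Pms1 down in threefold steps to about a thirtieth of your usual amount, at 80 mM and at the highest salt that wild type tolerates. Excess protein can saturate a weak interface, and shortening the incubation won't expose that. Then do the same with Msh2-Msh6.
- Repeat the SPR in your repair buffer with a little surfactant, at both 80 and 150 mM KCl. Keep ATP and magnesium constant, use end-blocked mismatched DNA, and check that both proteins load and form sliding clamps equally. Recruitment that returns at 80 mM, together with repair that fails at higher salt, would confirm the salt explanation.

If the SPR defect persists at low salt and repair still looks normal, a later step such as excision or resynthesis may be rate limiting. Measure mismatch-dependent incision directly, using only Msh2-Msh6, Mlh1-Pms1, PCNA and RFC on a nicked substrate and reading it on a denaturing gel. A few incisions can support full repair, so this should be more sensitive. Use the same low and high total salt as for repair, since low salt can hide the defect here too.

If that also matches wild type, the defect may only matter in cells, where recruitment must happen before the strand signal disappears. Testing whether Mlh1-Pms1 overexpression suppresses the mutator phenotype would then be a useful next step.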